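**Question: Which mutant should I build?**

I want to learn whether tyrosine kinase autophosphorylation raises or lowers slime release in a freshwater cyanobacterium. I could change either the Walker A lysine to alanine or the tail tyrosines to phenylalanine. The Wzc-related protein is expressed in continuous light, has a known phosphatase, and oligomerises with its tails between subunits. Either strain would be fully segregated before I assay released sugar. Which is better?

**Best answer**

Leftover wild-type chromosomes are the usual concern, but full segregation settles that.

Look instead at whether either edit touches a binding surface. Changing a modification site there can remove a contact along with the modification, confusing their effects. Alanine replacements beside short binding motifs do this, weakening attachment probably because the partner holds the flanking residues as well.

Your tail's partner is the next kinase subunit, which probably recognises a tyrosine hydroxyl. Both phosphate and phenylalanine can disrupt such a contact, so the tail mutant might copy the very state you meant to prevent. You could then mistake a brake on slime release for an accelerator. That remains a suspicion in your organism.

Choose the lysine mutant, which preserves the tail. Add a phosphatase deletion and a strain with both changes, then compare all three with the parent. If the inactive kinase releases more and the deletion less, phosphorylation inhibits release, and the converse indicates stimulation. Expect the double to match the inactive kinase. Blot for kinase abundance, and check that phosphotyrosine seen in the deletion disappears in the double.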